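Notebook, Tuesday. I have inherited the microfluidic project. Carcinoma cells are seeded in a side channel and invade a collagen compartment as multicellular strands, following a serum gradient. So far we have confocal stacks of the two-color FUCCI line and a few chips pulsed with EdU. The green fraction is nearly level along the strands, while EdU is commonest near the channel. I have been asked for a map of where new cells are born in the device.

I should map S, G2 and M separately and build the birth map from mitoses. Cells in 3D strands can copy their DNA toward the back, then overtake neighbors in G2, so the tip could have the least EdU and the most divisions. Our level green signal settles nothing, since it adds S to G2 and opposing gradients would cancel.

First, I will rank cells from the tip and score EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.

Next I will plot G2/S and M/Ki-67 beside the raw fractions. Both ratios should be flat if cells stay put and phase lengths are uniform. A climb toward the tip suggests drift, even if many leaders are quiescent. The raw mitotic fraction is what predicts divisions per cell.

Then I need chips pulsed for 15 to 120 minutes and fixed immediately. Labeled G2 cells have just left S, and unlabeled ones are older. With drift, the youngest should mirror the S profile and older ones should sit farther forward. Late S cells may contaminate my youngest group.

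Labs have had mixed results, so I must check our chips live. Counting divisions per cell-hour will exclude mitosis merely lasting longer at the front. I will align about a hundred tracks backward from division and average signed velocity relative to the advancing tip, looking for forward motion confined to G2. Single tracks are too noisy, and unsigned speeds would conceal it.

Finally, is the drift large enough? For each phase fraction I will solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x measured from the tip. Tracks supply diffusivity D and velocity V, including a negative G2 component. Phase durations set transition rates, and each mitosis yields two cells. I will fit cycle entry to the S profile and compare predicted mitoses with my map.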